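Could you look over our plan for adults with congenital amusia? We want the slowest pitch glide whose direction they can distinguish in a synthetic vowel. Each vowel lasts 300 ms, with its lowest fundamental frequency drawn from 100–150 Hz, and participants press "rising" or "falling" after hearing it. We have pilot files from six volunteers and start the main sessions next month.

Change the trial before you start. People labeling a lone glide answer partly by its overall height. Your random draw leaves that habit intact, so a fast fall reaching high frequencies may be labeled "rising" and mistaken for a perceptual deficit.

1. Give all vowels within a trial one range, from the drawn base to base × 2^(rate × duration), using octaves/s and seconds.
2. Present a reference of random direction, then an identical vowel and a reversed glide in shuffled order, 300 ms apart. Ask which was the odd one. Vary levels by only ±3 dB, since unusual loudness attracts choices.
3. Bracket each person's transition with doubling rates. Values from implant users may not transfer, so pilot the range.
4. Fit Weibull curves against log rate for rising and falling targets, letting the ceilings vary. Define threshold as the rate where the two fitted proportions, converted to z scores, sum to 0.77.

Support for this design comes from limited work in other listeners, so check that accuracy in each direction stays roughly flat across base frequency. Success shows that people can tell the glides apart, without proving that they hear direction.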